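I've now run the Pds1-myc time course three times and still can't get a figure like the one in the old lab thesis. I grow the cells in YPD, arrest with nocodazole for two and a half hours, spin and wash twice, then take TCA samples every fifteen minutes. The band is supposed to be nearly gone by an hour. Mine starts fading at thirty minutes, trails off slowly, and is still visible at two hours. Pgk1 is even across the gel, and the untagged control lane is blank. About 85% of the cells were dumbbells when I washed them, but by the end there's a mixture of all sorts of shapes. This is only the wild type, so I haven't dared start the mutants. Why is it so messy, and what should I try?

My best bet is that your cells are leaving the arrest unevenly. Nocodazole washes out poorly and each cell must rebuild its spindle, so fading from thirty minutes with a long tail is typical. You also don't mention adding alpha factor after release. Without it, the early cells enter another cycle and remake Pds1 while the stragglers are still degrading theirs, which would explain both the persistent band and the mixed shapes.

For the next run, I'd change these together:

- Block the second cycle. If the strain is MATa, release into alpha factor at about 10 µg/ml for BAR1 cells, topping up after an hour, or 50 to 100 ng/ml for bar1 cells. Check whether the thesis did this.
- Wash more thoroughly. Filter and rinse with several culture volumes of prewarmed YPD, or do three quick, full-volume washes, then use a fresh flask. Including 1% DMSO in the washes helps remove the drug.
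- Tighten the arrest. Your 85% is workable, but aim for over 90%. Start at an OD600 of about 0.2 with 15 µg/ml fresh nocodazole and 1% final DMSO. Avoid extending the arrest, which can worsen recovery.

Fix a little culture at every time point for DAPI and count 100 to 200 cells. Large buds with one nuclear mass at sixty minutes mean poor release, whereas divided nuclei followed by new small buds mean a second cycle. Splitting the washed culture into flasks with and without alpha factor will show how much of the late band is new Pds1.

If release is still slow, synchronise in G1 first and release into nocodazole for only 90 to 120 minutes. If your question doesn't require spindle disruption, a plain alpha factor release or Cdc20 depletion and reinduction is usually cleaner.

Start the mutants once the wild type gives a reproducible drop in Pds1 relative to Pgk1 on unsaturated exposures. A faint residual band is fine.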